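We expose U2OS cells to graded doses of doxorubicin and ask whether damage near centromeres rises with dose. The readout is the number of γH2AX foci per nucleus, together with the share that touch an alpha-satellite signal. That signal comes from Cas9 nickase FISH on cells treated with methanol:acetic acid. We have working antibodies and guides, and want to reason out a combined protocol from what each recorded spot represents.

A focus is recorded only if its histone is present when the antibodies arrive and the label then stays in place. Roughly, observed foci = true foci × fraction available at staining × fraction retained afterward.

Acid before staining extracts histones, cutting the first fraction to around a third for heavy damage and near zero for mild damage. Since the loss depends on dose, no single correction factor restores the curve. Acid after completed staining leaves the second fraction near one without a crosslinker, perhaps because antibodies precipitate in place, though this is unproven.

The order follows. Fix in 100% methanol for 5 minutes at −20°C, wash and block. Finish primary and fluorescent secondary staining. Then apply fresh 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times in PBS and perform FISH at 37°C.

This argument concerns counts. Contrast and measured overlap can still fall, so derive thresholds from fully processed cells and keep one protocol throughout. Labs disagree about retention, so divide your post-FISH counts by methanol-only counts at each dose and check for ratios near one.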